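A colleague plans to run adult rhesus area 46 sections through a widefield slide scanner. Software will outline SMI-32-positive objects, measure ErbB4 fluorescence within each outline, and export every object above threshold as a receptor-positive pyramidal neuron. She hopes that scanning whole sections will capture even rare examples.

The export should be treated as a candidate list. In this area, SMI-32 outlines will include dendrites of some large multipolar ErbB4 cells, and scanning more tissue only collects more of them. They are probably interneurons, although unusual or slantwise-cut excitatory cells remain possible. She should revisit the hits on a confocal, where a pyramidal soma and dominant apical dendrite offer a workable check, and stain companion sections for ErbB4 with neurogranin. Rare hits should be named pyramidal only when both lines of evidence support that name.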